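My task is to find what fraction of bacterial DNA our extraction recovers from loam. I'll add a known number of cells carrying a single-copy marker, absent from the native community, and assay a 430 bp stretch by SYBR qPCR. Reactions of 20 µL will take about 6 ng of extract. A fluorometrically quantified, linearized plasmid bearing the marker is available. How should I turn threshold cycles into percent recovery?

Native bacteria might seem likely to muddy the count, but they lack the marker.

Recovery is a ratio of a measured amount to a known one, so I would be trusting a purified reference to behave like the same substance in a crowded mixture. Where it doesn't, the difference in response gets booked as yield.

Plainly diluted plasmid would give nearly DNA-free wells, whereas the loam wells will hold 0.3 ng/µL. If the former gain less per cycle, I'll overcount the marker. A true recovery of 25% could then look like a very satisfactory 75%.

Scarcity of total DNA can lower efficiency considerably in SYBR reactions with products this long, and the dilution-series slope may give no warning. I'll therefore use the plasmid curve with salmon sperm DNA in the master mix at 0.05 ng/µL final, for standards, extracts and blanks alike. Since some mixes don't respond, I'll fit each raw curve in LinRegPCR and make sure that plasmid and loam efficiencies agree. Then I'll scale the measured copies to the whole extract and divide by the copies added.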